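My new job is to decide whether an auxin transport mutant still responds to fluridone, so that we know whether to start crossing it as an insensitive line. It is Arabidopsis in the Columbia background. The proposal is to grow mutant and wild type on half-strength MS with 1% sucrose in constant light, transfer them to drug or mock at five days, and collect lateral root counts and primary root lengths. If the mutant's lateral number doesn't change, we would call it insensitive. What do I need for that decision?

I could end up calling a fully responsive line insensitive. In wild type under these conditions, fluridone can add emerged laterals on the pre-existing root while reducing them on later growth. An unchanged total could therefore mean either no response or two responses cancelling. Density won't rescue me, since slower elongation alone can raise it, and scoring only new growth would omit the increase.

So I need the boundary recorded on the day of transfer.

1. I'll move both genotypes to 800 nM fluridone and to mock, marking each tip on the plate straight away.
2. After four days, I'll count emerged laterals above and below every mark and measure both lengths.
3. For each genotype and zone, I'll subtract the mean mock count from the mean treated count. The mutant needs its own mock because it may branch differently anyway, and I won't assume which way it responds.
4. I'll check that wild type gains laterals above the mark. That gain cannot be a denominator effect. If it is absent, this run can't show that the mutant has lost it.
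5. I'll compare the treatment differences between genotypes, zone by zone, with confidence intervals. Below the mark I'll read counts alongside lengths, because fewer laterals may partly mean less growth.

Even a missing response wouldn't prove that auxin drives extra initiation. The early auxin rise may cause the additional laterals, but earlier emergence of existing primordia is also possible. If we need that distinction, I'll use 12 to 15 seedlings per group, count on days four and seven, and suspect faster emergence if the mocks catch up above the mark. Any initiation claim will wait for primordium counts in cleared roots.

I'll recommend crossing it as an insensitive line only if its zone-by-zone response is clearly weaker than the wild type's.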